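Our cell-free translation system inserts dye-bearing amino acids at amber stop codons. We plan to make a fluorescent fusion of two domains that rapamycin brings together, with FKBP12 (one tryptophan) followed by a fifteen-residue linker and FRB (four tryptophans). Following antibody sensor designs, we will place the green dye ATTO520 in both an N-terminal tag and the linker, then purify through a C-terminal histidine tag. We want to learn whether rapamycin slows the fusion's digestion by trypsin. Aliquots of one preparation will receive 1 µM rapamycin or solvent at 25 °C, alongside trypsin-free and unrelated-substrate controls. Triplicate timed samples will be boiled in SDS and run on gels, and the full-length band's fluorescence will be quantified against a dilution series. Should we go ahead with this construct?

Tryptophan quenches ATTO520 on contact, and two copies of the dye can quench each other by stacking. That is useful in antibody sensors, and it means rapamycin could change your fusion's brightness simply by bringing its domains together. In a solution reading, this could be confused with digestion. You are measuring after boiling in SDS, however, which unfolds both domains and releases the noncovalently bound drug. Full-length molecules from both treatments then have the same structure and surroundings, so any remaining quenching applies equally and cancels when you compare the fractions left. The dilution series covers the detector's response.

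Incomplete translation could also mislead, because termination at either amber codon produces shortened protein. Those products lack the C-terminal histidine tag and should be removed during purification, and any carried through would run below the full-length band. Since both treatments come from one preparation, variation in labeling cannot masquerade as protection.

Rapamycin or its solvent might instead affect trypsin directly, or alter how much fusion sticks to the tube. Your unrelated substrate tests the first possibility, and the trypsin-free samples test the second. Too little drug could hide protection, but 1 µM is far above the nanomolar concentrations needed for binding, and fluorescent gels need only small amounts of protein, so saturation is a reasonable expectation.

That leaves cleavage in the flexible tag or linker, which might continue even when both domains are stabilized. Trypsin needs an accessible lysine or arginine, and nothing you describe suggests that these segments are unusually vulnerable. A linker cut would yield much smaller fragments that separate in SDS, even if rapamycin had held them together beforehand. Such a cut is also real digestion of the fusion, which is what you have set out to measure.

You can go ahead with this construct as planned. I am fairly confident that a difference in how quickly the band disappears will reflect a real difference in digestion.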